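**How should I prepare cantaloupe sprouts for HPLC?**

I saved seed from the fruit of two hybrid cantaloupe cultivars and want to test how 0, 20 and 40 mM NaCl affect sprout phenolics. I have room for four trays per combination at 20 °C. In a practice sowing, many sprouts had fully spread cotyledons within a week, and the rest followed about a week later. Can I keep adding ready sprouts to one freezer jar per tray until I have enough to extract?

**Best answer:** Give every tray an early jar and a late jar, and make cohort a factor in your analysis. Melon sprouts ready a week apart can differ severalfold in some phenolics, often more than moderate salt changes them. They can also respond differently. One jar blurs those responses, and it can fake an effect if salt pushes more sprouts into the late group.

Germinate about 200 seeds per lot to set your dates. Start from days 6 and 14, allowing a day or two extra under salt. Sow enough for the smaller cohort to provide about 0.1 g of dry tissue per tray.

Each time, take only sprouts with fully expanded cotyledons, counting and excluding overgrown ones. Sample the same organs, record shoot and root lengths, and count, weigh and freeze-dry the cohorts separately.

For each compound and class, fit salt × cohort × cultivar with a random tray effect. Compare doses within cohorts and report cohort shares.

The evidence is slim and cultivars vary, so check the pattern in both of yours. Any cohort effect could reflect germination speed, exposure time or genotype.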